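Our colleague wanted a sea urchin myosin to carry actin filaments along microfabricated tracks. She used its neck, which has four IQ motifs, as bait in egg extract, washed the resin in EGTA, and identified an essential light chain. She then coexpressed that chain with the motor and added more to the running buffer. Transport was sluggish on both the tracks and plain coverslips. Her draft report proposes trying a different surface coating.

The light-chain recipe deserves attention before the coating does. It assumes that the chain left on the resin serves all four motifs, although one tight site would produce the same identification. Calmodulin might serve the other three under calcium-free conditions and still have drained away with the washes. In that case her motor is short of calmodulin, and the added essential chain may be making matters worse by competing for its places.

She should rerun the bait experiment twice, with 1 mM calcium and with 1 mM EGTA, including bait without the motifs. Calmodulin merits testing even if both are negative. She should then prepare motor coexpressed with both chains and purified with free calmodulin.

On plain coverslips in EGTA, she should record speed and the fraction of moving filaments while titrating calmodulin up to roughly 10 µM, essential chain alone, and the two together. Recovery with calmodulin that weakens in the mixture would justify a running buffer with saturating calmodulin and no added essential chain or calcium. This explanation is untested for her myosin, so if occupancy is complete and additions change nothing, the coating is a sensible next suspect.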